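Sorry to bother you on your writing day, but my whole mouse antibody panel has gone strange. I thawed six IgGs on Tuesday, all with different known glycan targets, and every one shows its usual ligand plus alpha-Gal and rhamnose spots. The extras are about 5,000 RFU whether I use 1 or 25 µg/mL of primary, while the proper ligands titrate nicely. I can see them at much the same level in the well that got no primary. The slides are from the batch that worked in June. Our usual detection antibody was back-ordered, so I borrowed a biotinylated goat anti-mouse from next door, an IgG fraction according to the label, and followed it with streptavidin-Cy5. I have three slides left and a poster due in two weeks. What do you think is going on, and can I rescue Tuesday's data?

The borrowed secondary is almost certainly responsible, since the extras appear without primary. An IgG fraction contains the goat's other antibodies too, including natural anti-glycan ones.

Tuesday's data should be usable. Subtract the no-primary well spot by spot, flag the alpha-Gal and rhamnose features as uninterpretable, and note this on the poster. The titrating ligands stand, although weak binding to the flagged spots could be hidden.

For a clean figure, get an affinity-purified, cross-adsorbed anti-mouse IgG. On one slide, compare old and new secondaries without primary, and include streptavidin alone to exclude it. If the new one is clean, rerun the panel, keeping a slide spare. If nothing arrives in time, try preincubating the borrowed antibody with 100 mM each of rhamnose and melibiose, checking that your proper ligands survive.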